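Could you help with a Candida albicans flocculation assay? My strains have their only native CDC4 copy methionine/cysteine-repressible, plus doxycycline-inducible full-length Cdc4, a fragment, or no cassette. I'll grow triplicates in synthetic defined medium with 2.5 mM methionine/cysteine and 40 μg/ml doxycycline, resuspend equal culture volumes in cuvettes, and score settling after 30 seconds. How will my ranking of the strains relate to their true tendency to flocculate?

Let's ask what can fall in 30 seconds. A single yeast cell sinks at roughly a micrometre per second, and a lone filament perhaps a few times faster. Neither travels visibly, so although Cdc4 depletion changes cell shape, rapid clearing requires large aggregates.

We are loading equal volumes, so could density decide the order? Denser suspensions collide more often, which could swap two similar strains. But our flocs largely form during growth, and modest differences in yield won't make dispersed yeast settle like clumps. We would probably need severalfold differences in biomass to upset a strong contrast. Pellet mass can check that, since optical density is unreliable with filaments.

Could doxycycline remove the calcium that supports flocculation? We have roughly 0.08 mM drug against millimolar calcium plus magnesium in the medium, so it can take only a small share, and every strain receives it.

With identical resuspension and timing, our ranking should therefore track the true tendency to flocculate, with near ties unresolved. We expect the cassette-free strain to settle quickly, the full-length rescue to remain mostly suspended, and the fragment to settle according to how much function it retains.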